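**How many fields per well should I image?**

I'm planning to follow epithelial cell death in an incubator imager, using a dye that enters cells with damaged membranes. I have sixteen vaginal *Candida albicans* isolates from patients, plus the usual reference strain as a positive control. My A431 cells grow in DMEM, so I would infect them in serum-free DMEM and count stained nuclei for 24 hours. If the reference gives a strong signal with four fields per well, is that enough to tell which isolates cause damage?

**Best answer:** What catches my eye is the pairing of patient isolates with serum-free DMEM. Shaken in that medium, vaginal isolates can remain yeasts or make only short germ tubes while the reference forms hyphae. Yours might therefore look harmless however many fields you image. Such a vigorous control can't show that you would detect weaker strains.

Most isolates filament in buffered RPMI-1640. If your cells tolerate it, serum-starve confluent monolayers overnight and infect for 24 hours in serum-free, phenol red-free RPMI, at one yeast per 100 epithelial cells. Supernatant lactate dehydrogenase (LDH) is a workable readout under those conditions, so check your dye against it.

Accounts of failed DMEM damage assays are only anecdotal, so compare the media on one plate under CO₂. Use the reference and four to six isolates at 1:100 and one higher dose, with uninfected and full-lysis wells for each medium. Look for hyphae at 4 and 24 hours.

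Keep DMEM if both media give clear signals and similar rankings. If the isolates cause damage only in RPMI, do your imaging in RPMI.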